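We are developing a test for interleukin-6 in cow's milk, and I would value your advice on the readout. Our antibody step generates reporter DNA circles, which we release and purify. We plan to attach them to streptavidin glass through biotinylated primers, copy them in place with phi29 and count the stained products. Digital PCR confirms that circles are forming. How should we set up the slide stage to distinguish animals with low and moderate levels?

Your most useful change is to make the polymerase reaction 15% in PEG 4000. Although you are measuring a protein, you are counting DNA grown on streptavidin glass. In standard buffer, that DNA lies across the surface in pale, uneven patches with several hot spots, and lost or fragmented signals would blur the differences between cows. With PEG, each captured reporter gives approximately one intense, round signal. Compaction oligonucleotides recover only a small fraction as many.

After capture and two washes, apply a mix of 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 10 units of enzyme, made up to 50 µl with water. Give it two hours at 37 °C under a seal with humidity, then wash, stain and image. Later solutions need no PEG, because the shape persists.

That percentage has not been established across surfaces, so test 0, 10, 15 and 20% for the most numerous, brightest and roundest signals. Use your digital PCR to confirm about one signal per bound circle. You will still need interleukin-6 standards in milk to account for antibody, ligation and capture losses.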